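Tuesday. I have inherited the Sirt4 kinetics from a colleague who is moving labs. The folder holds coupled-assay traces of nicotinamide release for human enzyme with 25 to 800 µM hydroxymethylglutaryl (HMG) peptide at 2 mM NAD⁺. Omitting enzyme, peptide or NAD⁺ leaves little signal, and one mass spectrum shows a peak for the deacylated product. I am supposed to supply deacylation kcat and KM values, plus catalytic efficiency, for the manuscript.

My first instinct is to subtract the no-peptide slope, fit Michaelis-Menten and send off the constants. But those would describe NAD⁺ cleavage. Nicotinamide is released before deacylation is complete, and HMG peptide encourages Sirt4 to hydrolyze NAD⁺ while the acyl group stays put. I could overstate kcat about 2.5-fold.

Do the controls rescue me? They don't, because that hydrolysis also requires enzyme, peptide and NAD⁺. The spectrum shows that this is a real substrate, but says nothing about how much NAD⁺ is spent per product. I need that ratio above everything else.

1. I will rerun low, middle and high peptide concentrations under the original conditions, recording nicotinamide release with blanks.
2. From those reactions I will take aliquots at the start, midpoint and end, quenching each in an equal volume of 0.5% trifluoroacetic acid.
3. I will measure modified and deacylated peptide by LC-MS against standards for each, correct for dilution, and see whether the fall in one matches the rise in the other.
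4. For every interval, I will work out f = deacylated peptide formed / blank-corrected nicotinamide released.
5. I will run the acetylated peptide alongside, expecting f close to 1. If that comes out low too, I should suspect my standards or recovery before interpreting anything.
6. If f is stable across times and concentrations, I will multiply kcat and kcat/KM by it, leaving KM unchanged. If it drifts, I will fit directly measured product rates instead.

Should the instrument be booked, I can circulate a draft using f ≈ 0.4, clearly marked as provisional. The basis for that number is narrow, and our sequence or buffer may behave differently. I won't borrow it for other sirtuins, other acyl groups or intact proteins. Before putting published constants beside ours, I also need to check whether they came from nicotinamide readings and, if so, whether they were corrected.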